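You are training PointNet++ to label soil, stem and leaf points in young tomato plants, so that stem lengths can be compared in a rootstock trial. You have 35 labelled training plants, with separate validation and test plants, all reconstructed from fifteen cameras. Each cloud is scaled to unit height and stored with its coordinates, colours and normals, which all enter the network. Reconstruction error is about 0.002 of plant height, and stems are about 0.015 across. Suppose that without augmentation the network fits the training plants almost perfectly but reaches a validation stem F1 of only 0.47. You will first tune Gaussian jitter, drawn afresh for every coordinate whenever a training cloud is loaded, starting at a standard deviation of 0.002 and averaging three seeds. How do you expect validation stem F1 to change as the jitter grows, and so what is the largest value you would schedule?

Near-perfect training performance with a validation stem F1 of 0.47 suggests that my network is memorising 35 plants. Stems are a minority class, but imbalance alone would not explain why it labels them so well in training. Fresh jitter makes exact positions unreliable, so I expect it to help. At 0.002, however, it only matches the error already in the clouds, and any gain may be smaller than the variation among seeds.

Where should the benefit end? A standard deviation of 0.008 is about one stem radius, and by 0.016 a stem's coordinates form a diffuse column. If position were the only input, I would expect trouble around there. But each point also carries its colour and stored normal, and I am perturbing neither. A displaced stem point keeps its stem colour, its roughly horizontal normal and its correct label. A cloud that looks ruined when plotted can therefore remain quite learnable, and blurring the geometry may push the network towards cues that transfer better between plants. If I stopped at the stem width, I could end the search while F1 was still climbing.

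There must still be a limit. PointNet++ groups neighbours by their coordinates, so heavy jitter mixes organs and makes training neighbourhoods unlike the clean validation ones. Stems and leaves are also both green, and normals on thin structures are imperfect. I cannot calculate where those costs take over, although noise around a tenth of plant height should erase much of the useful layout. Stem lengths themselves are safe from the blurring, because I will measure them on unjittered clouds.

I therefore expect F1 to rise, hold a broad peak quite possibly at or beyond the stem diameter, and then decline. I am more confident of that shape than of the peak's position. I will double from 0.002 through seven levels, making 21 runs, and keep the stored normals without recomputing them. My largest scheduled value will be 0.128, which I expect to lie past the peak.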